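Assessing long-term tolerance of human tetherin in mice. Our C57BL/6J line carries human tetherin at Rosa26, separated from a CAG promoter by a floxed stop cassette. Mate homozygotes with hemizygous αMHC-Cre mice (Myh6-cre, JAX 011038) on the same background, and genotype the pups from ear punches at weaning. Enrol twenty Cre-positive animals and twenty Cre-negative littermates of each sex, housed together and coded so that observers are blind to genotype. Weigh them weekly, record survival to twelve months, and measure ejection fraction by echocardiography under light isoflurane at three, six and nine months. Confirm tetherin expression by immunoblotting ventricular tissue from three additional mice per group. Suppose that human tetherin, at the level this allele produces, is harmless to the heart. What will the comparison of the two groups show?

The Cre-positive mice will probably develop heart failure and die earlier, even though tetherin is harmless. Expect similar ejection fractions at three months, a decline emerging at around six months, and clear impairment by nine, with substantial mortality by twelve. Weights may remain similar until the animals become ill, and timing may differ between the sexes.

The reason is that the groups differ in Cre as well as tetherin. Could Cre alone matter this much? In this Myh6-cre line it can, because cardiomyocytes express it strongly throughout life, and prolonged exposure causes DNA damage, fibrosis and dilated cardiomyopathy. A twelve-month study extends well into that period. Littermate matching and blinding cannot separate the two causes, and the immunoblot only confirms expression.

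Add Cre-positive mice lacking the tetherin allele as the main control. Breeding from heterozygous Rosa26 carriers supplies these as littermates, and harmless tetherin would leave the two Cre-positive groups declining alike. For a cleaner test of long-term tolerance, activate the allele with transient Cre expression, again including Cre-only controls.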